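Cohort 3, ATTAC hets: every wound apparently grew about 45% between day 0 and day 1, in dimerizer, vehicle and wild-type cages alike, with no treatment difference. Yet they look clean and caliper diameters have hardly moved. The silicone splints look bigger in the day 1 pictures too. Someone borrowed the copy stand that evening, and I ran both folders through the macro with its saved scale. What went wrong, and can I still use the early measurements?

The camera height or zoom almost certainly changed when the stand was borrowed, so the macro applied the old scale to more magnified pictures. Splints do not grow, and your calipers say the wounds did not either. A 45% increase in area needs only about 20% more linear magnification. Your measurements are recoverable because the splints provide a scale in every picture.

To confirm, measure the outer splint diameter in pixels for five or so wounds on both days. The day 1 to day 0 ratio should be about 1.2. Check the image dimensions too, since a changed resolution setting would have the same effect and the same fix.

Then measure an unused splint with calipers and recalibrate each image against that diameter. Disable the macro's saved Set Scale line and untick Global, or the old calibration may override yours. You need not retrace: multiply each existing area by the square of (true splint diameter divided by apparent splint diameter under the saved scale). For a 1.2-fold enlargement, that means multiplying by about 0.69. Take the correction from the splints rather than forcing day 1 to match day 0, which would erase any real change.

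Check day 0 and all later sessions too, along with any other cohort photographed since, because the stand may never have been put back. Corrected diameters should agree reasonably with your calipers. Where a splint is buckled or obscured, use a ruler in the frame if there is one, or fall back on that wound's caliper series, analysed separately.

Keep the original values and note the recalibration in your methods. From now on, include a ruler at wound height in every photograph and set the scale from that.

If these are p21-ATTAC mice dosed at wounding and the corrected curves still overlap through day 3, one transgene copy may supply too little caspase to kill the cells. Results vary between labs, so check depletion by staining for p21 about 24 hours after dosing, counting dermis and epidermis separately. If neither is depleted, repeat the same regimen in homozygotes.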